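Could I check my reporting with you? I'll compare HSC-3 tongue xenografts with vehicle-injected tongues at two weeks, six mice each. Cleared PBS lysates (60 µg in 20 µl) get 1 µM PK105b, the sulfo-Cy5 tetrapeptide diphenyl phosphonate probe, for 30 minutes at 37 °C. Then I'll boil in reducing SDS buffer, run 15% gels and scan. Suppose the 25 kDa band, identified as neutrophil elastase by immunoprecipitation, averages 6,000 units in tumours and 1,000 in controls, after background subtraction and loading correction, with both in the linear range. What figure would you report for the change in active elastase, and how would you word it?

My first thought is whether the fluorescence reflects catalysis, since a protein might hold the probe through its dye. Sulfo-Cy5 is water-soluble and has no reactive group of its own here, and boiling in SDS should release noncovalently bound probe, whereas the phosphonate stays attached to the active-site serine. Dye binding would have to survive that treatment and supply much of a band already identified as elastase, which I find very unlikely.

I also wonder whether the probe could run out and compress the difference. At 1 µM in 20 µl there are 20 pmol, enough for roughly 0.5 µg of elastase, or nearly 1% of the lysate protein. Active elastase in tongue tissue should be well below that.

With background, loading and linearity already handled, I would report 6,000/1,000, which is sixfold, or a 500% increase. My wording would be: “At two weeks, active neutrophil elastase, measured by PK105b labelling of the 25 kDa band, was sixfold as high in lysates of HSC-3 xenografts as in those of vehicle-injected tongues (six mice per group).” That describes active enzyme per unit of soluble protein, without implying a change in total elastase or identifying its cellular source.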